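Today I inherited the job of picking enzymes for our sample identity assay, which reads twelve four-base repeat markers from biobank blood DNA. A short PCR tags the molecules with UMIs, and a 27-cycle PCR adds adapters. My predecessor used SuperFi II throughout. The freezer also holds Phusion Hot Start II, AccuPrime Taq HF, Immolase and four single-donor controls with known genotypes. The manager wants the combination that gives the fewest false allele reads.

My first instinct is to rank them by fidelity, but that only addresses substitutions. Many false reads here will be stutter from slippage. Even Phusion and SuperFi II, which both proofread and carry a binding domain, can differ about twofold, in Phusion's favor.

The tagging enzyme deserves most of my effort. Despite its few cycles, it can influence raw stutter more than the adapter enzyme. Consensus should remove roughly two thirds of stutter, but the relative gap will survive because early mistakes can dominate a family. That gives me this order of work.

1. I will begin with 0.1 U Phusion in 10 µL, with its buffer, 2.5 mM MgCl₂, 0.2 mM dNTPs, 0.5 M L-carnitine, 40–100 nM of each primer and 1 ng DNA. It gets four cycles, annealing for six minutes near 59 °C.
2. I will tag the same controls with each rival in its own buffer, leaving SuperFi II in every adapter reaction. Tuning that second enzyme can wait.
3. I need the fraction of reads assigned to STRs under these lean conditions. AccuPrime and especially Immolase may give little usable product with so little enzyme and primer.
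4. For every marker, I will count reads one repeat short, one repeat long and otherwise wrong, dividing each count by all assigned reads. I will recalculate after consensus, with a three-read family minimum. I expect more leftover substitutions from AccuPrime and Immolase.
5. I will open up families whose consensus is wrong. If no member has the true sequence, tagging is the likely source.
6. I will set stutter thresholds for the winning combination and remeasure them with any new enzyme or lot.

Phusion is only my starting bet. Its advantage has not been widely checked, SuperFi II may vary between lots, and our cycling could alter the gap. I also won't carry this ranking over to our non-repetitive amplicons.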